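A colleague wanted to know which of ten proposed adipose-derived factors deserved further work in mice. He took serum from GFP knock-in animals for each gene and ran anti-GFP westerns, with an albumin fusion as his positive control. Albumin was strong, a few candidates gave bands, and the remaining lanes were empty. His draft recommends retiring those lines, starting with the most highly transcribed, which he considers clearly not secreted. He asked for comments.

Checking one strong control and treating blanks as negatives is customary, but albumin reveals nothing about how often ordinary serum proteins go unseen. Tagging can impair export, processing can remove GFP, and background can bury weak signals. Half or more could be missed, although that rough figure has little support and needs measuring in mice.

Before retiring anything, he should obtain at least five comparable knock-ins of established serum proteins, covering the candidates' range of abundance, size and processing. He should blot them identically, with untagged and intracellular GFP animals, accepting only reproducible bands of the predicted size above background and leakage.

Dividing detected controls by all controls gives sensitivity, s, which he should report with a Wilson interval. Ten real factors would yield about 10 × s detections. If s were 0.3, three confirmations would be just what a perfect list predicts, though that would validate none of the other seven.

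High transcription does not make a blank decisive, since plentiful message cannot restore a cleaved tag. Important undetected factors deserve another attempt after enrichment.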